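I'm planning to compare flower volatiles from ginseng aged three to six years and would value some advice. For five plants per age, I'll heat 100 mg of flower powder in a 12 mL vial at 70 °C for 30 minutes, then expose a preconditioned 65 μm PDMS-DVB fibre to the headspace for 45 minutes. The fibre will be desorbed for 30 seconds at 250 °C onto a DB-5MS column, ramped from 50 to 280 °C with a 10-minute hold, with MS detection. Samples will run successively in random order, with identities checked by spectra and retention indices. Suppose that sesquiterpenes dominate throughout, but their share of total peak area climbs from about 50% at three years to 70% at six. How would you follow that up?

Let's first ask what could move the share from 50% to 70% without the flowers differing. If everything else stayed constant, we would need about 2.3 times the sesquiterpene signal, so we are looking for a large effect.

Carryover is a candidate, because 30 seconds is a short desorption and some sesquiterpenes could remain on the fibre. But the run order is random, so residue would pass between ages indiscriminately and tend to blur the trend. Laboratory air and fibre bleed mostly contribute solvents, siloxanes and plasticisers, which spectra and retention indices distinguish from sesquiterpenes. That background would have to be both large and related to age to produce our gradient, which is unlikely. An empty vial and a second desorption after a rich sample will show its size, and we can add a bake-out if needed.

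Next, we have a percentage, so sesquiterpenes could be rising or other volatiles falling. PDMS-DVB also has limited adsorption capacity, so abundant compounds can displace others and exaggerate a shift. With the same mass and extraction conditions throughout, though, that would generally require a real difference between the powders to begin with. It affects the size we report more than the direction.

We can therefore treat this as a real shift in headspace composition and follow it up quantitatively. Let's first inspect individual peak areas to see whether a few sesquiterpenes or the whole class drive it. Then we rerun with an internal standard, confirm and calibrate the main compounds with authentic standards, and check linearity with a smaller powder mass. Solvent extraction would give us an independent measure per gram of dry flower. If the amounts rise, we repeat with flowers matched for stage and site in another season, then examine sesquiterpene synthase expression. If they stay level, we pursue the compounds that decline.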